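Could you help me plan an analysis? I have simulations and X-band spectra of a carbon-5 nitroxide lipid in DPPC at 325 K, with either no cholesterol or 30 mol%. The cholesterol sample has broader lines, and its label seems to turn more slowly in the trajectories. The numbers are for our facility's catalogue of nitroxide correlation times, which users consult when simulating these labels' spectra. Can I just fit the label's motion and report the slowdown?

The usual approach is to report the label's slowdown, and its flaw appears when that number is assigned to unlabelled lipids. In fluid DPPC simulations, an upper-chain probe can slow about twofold while the host gains order with nearly the same correlation time. Evidence across labs is mixed, so anyone needing host times should check them separately. Your catalogue describes the nitroxide itself, however. Nothing is being transferred to the host, and you can go ahead.

Use the normalised cross product of the two N–C bonds as the axis u. Compute ⟨P2(u(0)·u(t))⟩ across all probes and starting times, and make sure that it levels off. Fit it with (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Enter S and the effective time, wτ1 + (1 − w)τ2, for each composition. The ratio of the two times is your slowdown.

Finally, predict spectra from the trajectories, adding probes until the line shape settles, and compare them with your recordings. If they agree, the entries are ready.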